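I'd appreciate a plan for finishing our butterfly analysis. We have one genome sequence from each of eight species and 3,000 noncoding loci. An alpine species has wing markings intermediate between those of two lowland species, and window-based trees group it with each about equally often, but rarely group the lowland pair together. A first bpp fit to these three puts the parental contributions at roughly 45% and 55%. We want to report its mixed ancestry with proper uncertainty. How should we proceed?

The natural first move is to keep the three-species model, confirm convergence and report the contributions with their intervals. I would do just that.

Single sequences make a reduced species set risky when the claimed contribution is only a few percent. Such a verdict can reverse with the choice of species or of other modelled gene flow, and it needs comparisons across both, including the complete set. Your smaller contribution is close to half, far from that range, and it shows plainly in the window trees.

1. Run independent chains from different starting values, with a uniform prior on the introgression probability φ.
2. Compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01) for the smaller contribution, and repeat with 0.001. Values above 100 support admixture.
3. Report both contributions, their credible intervals and the assumed tree.

Large events appear to be much less sensitive to these choices, although the evidence for that is limited. You can check cheaply by refitting random halves of the loci or adding an outgroup. The write-up need not wait for a series of eight-species models.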